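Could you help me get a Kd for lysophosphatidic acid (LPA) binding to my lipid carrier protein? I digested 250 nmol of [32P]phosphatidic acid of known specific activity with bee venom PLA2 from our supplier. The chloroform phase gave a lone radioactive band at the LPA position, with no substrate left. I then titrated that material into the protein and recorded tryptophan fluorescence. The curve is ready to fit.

Most people would calculate ligand concentrations from 250 nmol, but that may overstate them. The enzyme can carry apparent phosphatase activity, turning LPA into unlabelled monoglyceride while the released 32P leaves in the water. The extent is uncertain, so check your batch.

Divide recovered LPA counts by the substrate's decay-corrected specific activity to get the true amount. Look for monoglyceride beside a standard on a primuline-stained plate run in hexane/diethyl ether/acetic acid (60:40:1). If it is absent, fit using measured concentrations. Otherwise, purify the LPA by TLC, requantify and repeat the titration, since monoglyceride might bind too.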